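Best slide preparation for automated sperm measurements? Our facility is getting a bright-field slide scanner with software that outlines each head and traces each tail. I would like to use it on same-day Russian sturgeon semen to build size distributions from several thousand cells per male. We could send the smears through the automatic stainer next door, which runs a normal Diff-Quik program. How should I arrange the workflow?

A quick run through that program would give you precise-looking distributions of oversized heads, along with doubtful tail lengths. Standard Diff-Quik swells fresh Russian sturgeon sperm heads and does not show the tails clearly. The cells change before the scanner sees them, so neither uniform machine staining nor thousands of outlines will remove the bias.

Reprogramming the dips won't get you both measurements. At five seconds each there is no visible swelling but hardly any tail to trace, and at a minute each the heads swell markedly while tails remain faint.

Switch to Spermac, by hand if the stainer can't reproduce every stage. It needs 5 minutes in the supplied fixative, then 15 minutes of air-drying at 37 °C. Follow with one minute each in A, B and C, a tap-water wash after every one, and air-drying before scanning. Expect clear heads and tails, possibly with slight shrinkage from fixation.

Before batch processing, compare the software's values for about 30 cells with coded phase-contrast images of unstained, unactivated sperm from the same sample. Then build your distributions from the Spermac scans.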